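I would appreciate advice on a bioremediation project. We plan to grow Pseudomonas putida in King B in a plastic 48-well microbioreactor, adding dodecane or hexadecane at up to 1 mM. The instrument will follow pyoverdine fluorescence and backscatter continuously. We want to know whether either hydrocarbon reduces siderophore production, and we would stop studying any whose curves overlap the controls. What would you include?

I would add a flask experiment before abandoning either hydrocarbon. With some plasticizers at 1 mM, a strain of Pseudomonas aeruginosa loses about 20–80% of its pyoverdine in M9 succinate flasks despite showing no response in King B microplates. Your species, compounds and instrument all differ, so this is grounds for a check rather than a prediction.

For each negative, set up triplicate cultures at 1 mM in M9 succinate, with 5 mL in each shaken 50 mL Erlenmeyer flask. Give the controls the same amount of any carrier solvent. Calculate supernatant A405 divided by culture A580. Oil droplets could raise A580 and imitate inhibition, so prepare cell-free hydrocarbon blanks and inspect the two readings individually. Distrust A580 if the cells clump.

To see whether the microbioreactor can handle later screens, run it alongside in M9 succinate from the same inoculum, including a compound that lowers pyoverdine in your flasks. Adopt it if it reproduces every flask reduction at a similar size. If it misses any, or you have no active compound to compare, keep confirming negatives in flasks.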